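Catch one tagged protein with an antibody, and its partner comes down too. Catch the partner, and the first may stay behind, possibly because a tag is buried or the complex separates. Demand success both ways and you reject real subunits. Any compulsory test loses the true cases that lack the property tested.

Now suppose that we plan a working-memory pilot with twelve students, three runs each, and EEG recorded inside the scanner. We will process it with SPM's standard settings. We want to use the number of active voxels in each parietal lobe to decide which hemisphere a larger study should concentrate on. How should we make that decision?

Our counts also depend on a compulsory test, which can disqualify real members unseen. The subunits are now cortical voxels, and success both ways becomes sufficient brightness in all twelve students. One dark patch can shrink a count and send the larger study to the wrong hemisphere. Unlike the biochemist, we have no result in the other direction to fall back on, so we must recompute.

EEG equipment, probably the cables, can darken cortex until SPM masks it out untested. Before counting, inspect all twelve mean images and masks, plus the group mask. Where excluded cortex retains signal, multiply each student's normalised, smoothed volumes by the grand mean image over their own mean, avoiding near-zero denominators, and refit. Compare temporal signal-to-noise between sides, since rescaling cannot improve it. Then choose by directly comparing homologous regions with matched coverage.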